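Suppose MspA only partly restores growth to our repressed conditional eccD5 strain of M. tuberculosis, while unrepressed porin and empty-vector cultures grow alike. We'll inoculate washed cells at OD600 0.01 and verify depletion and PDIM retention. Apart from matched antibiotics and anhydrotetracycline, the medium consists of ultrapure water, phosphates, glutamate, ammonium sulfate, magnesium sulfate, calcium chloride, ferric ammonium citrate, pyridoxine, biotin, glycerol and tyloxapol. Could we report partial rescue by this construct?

Best answer. When a channel only half helps a defective cell, it is reasonable to ask whether something harmful is entering along with the food. In standard 7H9, copper and zinc each inhibit this kind of strain and make rescue look incomplete, probably because the porin admits more than the cells can detoxify.

That explanation requires a supply of one of those metals, and your recipe adds neither. It does include iron, but standard iron is tolerated. The matching unrepressed curves would agree with this, since the metal effect shows up as a lag even without repression.

So yes, take the result at face value. Provided that the repressed empty-vector strain stays inhibited, report that this construct partly restores growth on glycerol in your medium.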